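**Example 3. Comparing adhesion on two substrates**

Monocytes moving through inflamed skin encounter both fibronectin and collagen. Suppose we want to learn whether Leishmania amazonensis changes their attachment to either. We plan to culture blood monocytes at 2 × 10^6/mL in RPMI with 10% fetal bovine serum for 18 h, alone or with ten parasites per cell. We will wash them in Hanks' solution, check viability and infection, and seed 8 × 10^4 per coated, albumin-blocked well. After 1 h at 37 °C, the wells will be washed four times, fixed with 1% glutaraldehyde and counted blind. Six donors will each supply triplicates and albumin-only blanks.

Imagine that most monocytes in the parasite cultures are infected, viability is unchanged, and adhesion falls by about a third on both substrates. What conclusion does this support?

A monocyte in the parasite culture probably binds and engulfs Leishmania within the first few hours, then spends the night housing it in a developing vacuole. Washing and an hour on matrix do not remove that parasite, so the cell is still infected when tested. Glutaraldehyde arrives only after attachment has been decided.

Overnight, the cell also bathes in products released by parasites and neighbouring monocytes. Could these account for the change? Washing removes them before the assay, so they would need to leave a lasting effect, strong enough to cut adhesion by a third. That is possible, but most cells carry parasites, a more direct and continuing influence, and inflammatory mediators often increase monocyte adhesion. A soluble contribution would in any case still be an effect of Leishmania on the monocytes. It would matter only for the narrower claim that each affected cell must itself be infected.

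The cell must also leave its culture vessel. If the stickiest monocytes stayed behind mainly in the infected cultures, the seeded population would be biased. Ordinary handling in polypropylene or low-attachment vessels, with similar recovery, keeps this well short of the observed effect. Equal seeding, unchanged viability and albumin blanks address cell number, death and background sticking.

The result supports the conclusion that L. amazonensis infection of these cultures reduces monocyte adhesion to both fibronectin and collagen by about a third. The similar falls suggest a shared change, such as in integrin activation or spreading, although the assay does not identify the mechanism.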